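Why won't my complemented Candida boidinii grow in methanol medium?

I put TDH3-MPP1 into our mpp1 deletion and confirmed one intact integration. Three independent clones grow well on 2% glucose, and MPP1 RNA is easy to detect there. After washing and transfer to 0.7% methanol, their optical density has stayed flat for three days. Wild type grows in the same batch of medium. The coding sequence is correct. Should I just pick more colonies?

Flat curves like these arise when a constitutive promoter supplies less activator than methanol would normally induce. Native MPP1 expression jumps after transfer, whereas TDH3-driven supply can fall and protein made on glucose declines. Alcohol oxidase and dihydroxyacetone synthase (DAS) then stay too low. No growth is the expected result of one copy in your species, so more single-copy colonies are unlikely to help. Vary the dose as follows.

1. Construct and verify strains with one, two and three copies. Above all, include the deletion rescued by MPP1 under its own promoter, since its induced level is what you need to match.
2. Collect RNA before transfer and at one, two, three and four hours. Assay MPP1, alcohol oxidase, DAS and FLD1. Calculate ΔCt as target Ct minus ACT1 Ct, subtract the glucose-grown control's ΔCt from every sample, and report 2^(−ΔΔCt), provided amplification efficiencies are near 100%. An early lead may vanish.
3. Repeat the assay after two to three hours in 0, 0.01, 0.1 and 1% methanol. Normal alcohol oxidase and DAS expression is highest around 0.1%. Extra copies can rescue growth without recovering this pattern.
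4. Run growth curves over several days, using a pilot to place each strain's later samples.
5. At each point, mix supernatant 1:1 with Nash reagent, incubate at 30°C for 30 minutes, and read at 410 nm. Use 0.04–0.2 mM formaldehyde standards and dilute samples into range. A passing peak is normal, persistence suggests imbalance, and absence without growth suggests little methanol oxidation.
6. Select the lowest copy number matching control growth and clearance. Use the native promoter if none qualifies or concentration responsiveness matters.

Even three copies may give sluggish growth with lingering formaldehyde, although toxicity is not a proven cause. Watch for overshoot too, because a spare native-promoter copy in this yeast can depress targets and roughly double peak formaldehyde. These expectations rest on a few batch-grown strains, so rely on your own comparison.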